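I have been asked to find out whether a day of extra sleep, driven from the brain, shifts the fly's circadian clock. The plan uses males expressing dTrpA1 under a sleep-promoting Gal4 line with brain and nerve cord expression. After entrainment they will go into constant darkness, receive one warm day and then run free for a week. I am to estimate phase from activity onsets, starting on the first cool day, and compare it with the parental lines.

My first onset falls on the recovery day, when sleep may itself be disturbed. With one such driver at least, males in constant darkness sleep less after activation, and that drop requires cells repressed by tsh-Gal80, whereas sleep induction survives without them. Extra waking could look like an early onset, and I might credit it to brain-driven sleep. Parental lines would not catch that mistake.

I will run the driver with and without tsh-Gal80, each with its parents, and check cord suppression and brain sparing by GFP imaging at matched settings. After a baseline day at 22°C and 24 hours at 29°C, I will return to 22°C. I will compare baseline-corrected sleep effects separately for activation and recovery. If induction is similar but the drop diminishes, Gal80-sensitive cells contribute to it.

That result would not tell me about the clock, so I also need an offset that persists. Warming can shift phase too, so the parents remain my reference. I will fit onsets after sleep has settled, and attribute a shift to the spared cells only if it persists in the Gal80 flies.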